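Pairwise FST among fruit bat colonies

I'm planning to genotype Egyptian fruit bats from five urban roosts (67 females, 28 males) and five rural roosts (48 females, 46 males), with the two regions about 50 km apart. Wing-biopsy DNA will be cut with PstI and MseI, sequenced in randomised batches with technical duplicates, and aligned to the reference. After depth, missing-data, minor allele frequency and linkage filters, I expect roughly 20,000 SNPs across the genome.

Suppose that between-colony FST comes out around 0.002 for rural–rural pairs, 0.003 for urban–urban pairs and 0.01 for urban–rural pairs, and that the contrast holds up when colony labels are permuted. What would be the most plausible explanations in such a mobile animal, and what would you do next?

FST responds to any allele frequency difference, so let's ask what we would see with no regional structure. Our samples are 29% and 49% male. At an extreme sex-linked SNP, with every male heterozygous and every female homozygous, frequencies would be about 0.15 and 0.24, giving FST of roughly 0.03. To explain an excess of 0.0075, we would need around a quarter of all SNPs to behave that way. The X is only about 5% of the genome, and few of its SNPs would do so, so sex imbalance is far too small.

Families within roosts could also raise FST, but would raise the within-region comparisons too. Randomised batches make a technical split unlikely.

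We therefore most plausibly have real but weak regional differentiation. Bats able to fly 50 km may still mostly breed near home, so roost fidelity, distance, urban founder history or habitat preference could each produce it despite substantial gene flow. Because habitat and region coincide, we cannot attribute it specifically to urban life. Next we should confirm that the signal is spread across autosomes and survives removing close relatives, then test it against distance. The most informative addition would be neighbouring urban and rural roosts in other regions, plus same-habitat pairs 50 km apart.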